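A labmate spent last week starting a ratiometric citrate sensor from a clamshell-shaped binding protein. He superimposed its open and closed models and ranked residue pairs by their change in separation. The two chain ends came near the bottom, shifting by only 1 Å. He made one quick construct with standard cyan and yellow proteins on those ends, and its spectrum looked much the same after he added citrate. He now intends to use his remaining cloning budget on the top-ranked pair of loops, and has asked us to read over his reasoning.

He has abandoned the ends too early. One flat construct tests only one arrangement of the fluorophores, and his ranking considers only distance. Energy transfer also depends on the angles between the chromophores, which is the likely reason that nearly stationary termini can support a good sensor. Meanwhile, putting whole fluorescent proteins into both loops risks stopping the very motion he ranked.

The remaining budget should go on circular permutants, which attach each fluorescent protein at a different point and so change its orientation. He should leave the clamshell intact and test every combination of native and permuted donor and acceptor on its ends. A hit shows one emission peak rising and the other falling, reproducibly, when citrate is added. Closure may either raise or lower FRET.

For the hits, he should try three, five and seven residues independently in each linker, verify a reversible donor lifetime shift, and check competitors such as isocitrate. This approach has limited comparative support, so failure across the whole panel would justify moving to exposed loops away from the pocket.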